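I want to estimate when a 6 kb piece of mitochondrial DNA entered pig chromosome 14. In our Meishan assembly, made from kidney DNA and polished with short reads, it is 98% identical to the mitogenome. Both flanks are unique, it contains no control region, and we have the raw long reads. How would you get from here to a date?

**Best answer:** Your 98% compares a single-copy locus with something present many times over in the same sample. Where two such sequences attract each other's reads, sheer numbers can decide which bases get recorded. Kidney mitochondrial reads may thus have made your insertion look fresher than it is.

The identity could be real, but old pig insertions of about 90% sometimes assemble at 98%, probably by this kind of replacement. They then date roughly five times too young, and unique flanks vouch only for their location.

First find the locus in independent assemblies, including other Chinese breeds, and align each copy to the same mitogenome. Check that the percentages agree, beyond the insertion simply being there. If close relatives give about 90%, rebuild yours from long reads anchored in the flanks. Then date the corroborated sequence against a reconstructed ancestral mitogenome, and report a range checked against which species carry it.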